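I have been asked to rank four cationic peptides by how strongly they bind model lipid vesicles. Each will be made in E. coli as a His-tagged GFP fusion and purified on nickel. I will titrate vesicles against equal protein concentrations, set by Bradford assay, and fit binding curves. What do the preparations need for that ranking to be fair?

Equal protein must mean equal fusion. Even soluble cationic fusions can bind nickel poorly and elute mostly as contaminants, so I could end up ranking purity. Overnight sarkosyl improves capture, purity and yield. I will bring each unclarified lysate to 0.2% sarkosyl, mix gently for 15–18 hours at room temperature, then clarify, load, wash and elute with imidazole plus 0.2% sarkosyl. Complete removal by dialysis is unproven for these fusions, and leftover detergent could disturb vesicles. I will treat all four alike, dialyze, and check residual detergent and activity before titrating.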